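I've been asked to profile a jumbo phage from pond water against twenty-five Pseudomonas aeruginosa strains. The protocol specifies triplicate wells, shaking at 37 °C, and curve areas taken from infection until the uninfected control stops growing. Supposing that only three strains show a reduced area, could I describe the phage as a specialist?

I'd be judging an unfamiliar agent at a time chosen without regard to its pace. Whatever hasn't acted yet then looks unable to act. The drug Yoda1 dehydrates red cells within minutes in saline but takes hours in culture medium, probably because calcium is lower, so the saline schedule makes it seem useless.

My borrowed schedule is the control's growth phase. Some jumbo phages lyse this species only once that phase is over. I don't know whether mine does, so I could claim three early hits, but not twenty-two resistant strains.

I'll integrate over a fixed 0–24 hours and look for infected-to-control area ratios below 0.8, checking that cutoff against control scatter. Late hits will count fully towards host range, and I'll list separately when each cumulative ratio first crosses 0.8.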